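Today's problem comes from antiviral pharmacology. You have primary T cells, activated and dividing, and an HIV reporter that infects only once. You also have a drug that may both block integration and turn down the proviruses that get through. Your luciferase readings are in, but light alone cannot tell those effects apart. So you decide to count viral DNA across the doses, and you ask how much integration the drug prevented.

Most of you would wait until the unintegrated DNA had gone. But meanwhile, cells expressing the reporter seem to fall behind, and silent carriers stay. Your untreated baseline sinks, and a working drug can appear to increase integration. So count around day 3, using nested Alu-LTR qPCR per single-copy gene, and plot each dose as a fraction of vehicle. Count again around day 7 and ask what fraction each culture kept. If higher doses kept more, trust the early curve. This explanation is an inference from few donors, which is why you take that second sample.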